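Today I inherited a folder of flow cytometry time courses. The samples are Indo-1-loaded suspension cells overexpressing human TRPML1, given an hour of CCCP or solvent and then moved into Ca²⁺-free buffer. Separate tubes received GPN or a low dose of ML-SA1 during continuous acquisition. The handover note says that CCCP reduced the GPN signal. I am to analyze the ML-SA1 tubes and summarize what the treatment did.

These peaks form when Ca²⁺ release outruns clearance, and release through TRPML1 goes roughly as channel count × open probability × driving force. GPN bypasses the channel, so it mainly tells me about content. Oxidants from CCCP can raise opening enough to outweigh the Ca²⁺ already leaked, overexpression notwithstanding. I should therefore expect taller ML-SA1 peaks, although GPN alone would suggest shorter ones.

I'll subtract baselines and calculate treated over solvent for each stimulus. If GPN is down and ML-SA1 is up, I'll report probable tonic activation with partial depletion.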